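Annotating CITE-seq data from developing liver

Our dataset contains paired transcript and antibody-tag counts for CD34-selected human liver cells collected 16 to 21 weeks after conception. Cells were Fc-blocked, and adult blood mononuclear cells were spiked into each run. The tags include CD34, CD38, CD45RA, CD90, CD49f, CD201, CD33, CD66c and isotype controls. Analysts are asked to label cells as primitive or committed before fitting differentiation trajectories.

The usual first move is to treat each tag's largest peak as background and call anything brighter for CD66c or CD33 myeloid. Both proteins are broadly expressed by these fetal progenitors, so that peak may be real staining, and positive cells may include the trajectory's starting population.

1. Assign provisional labels without either tag, using transcripts and stem cell markers. This prevents primitive cells from being filed as committed.

2. Estimate background from isotypes, empty droplets and antigen-negative adult lymphocytes, because the fetal cells may lack a clear negative population.

3. Embed equal cell numbers per sample and overlay both tags on CD34+CD38−CD45RA− cells, especially where CD90, CD49f and CD201 coincide. Verify overlap on two-marker plots for each donor, since embeddings can mislead.

4. Compute the proportion of these stem-like cells that each proposed filter would discard. Reject the filter unless that proportion is negligible.

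5. Report intensity alongside percentage, as staining may be continuous.

This expectation rests on limited cytometry evidence. Check surprising signals with another clone, and test commitment functionally.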